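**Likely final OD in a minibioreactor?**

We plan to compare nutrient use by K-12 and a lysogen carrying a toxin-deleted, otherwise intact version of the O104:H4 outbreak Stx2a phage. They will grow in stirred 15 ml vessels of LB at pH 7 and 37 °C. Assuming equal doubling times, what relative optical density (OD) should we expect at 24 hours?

**Best answer**

Equal speed early on says little about survival later when cells inherit a self-destruct system, because changing conditions may set it off. Your deletion leaves the phage's induction and lysis genes in place. The lysogen could thus finish far below its parent and appear to use nutrients badly.

With the undeleted phage, K-12 can grow normally in plain LB before crashing, early in stationary phase, to roughly 10-30% of the parental endpoint. Induction is the likely reason. Yours probably crashes too, but the deletion is untested and aeration may matter. Even Stx2a phages differ, with uninduced 933W lysogens sometimes releasing none detectable.

Log a complete 24-hour pilot in those vessels. For each medium, use qPCR to compare the phage-to-chromosome ratio in the final whole culture with that in the exponential starter. Look for falling OD alongside a large ratio increase before attributing any shortfall to nutrition.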